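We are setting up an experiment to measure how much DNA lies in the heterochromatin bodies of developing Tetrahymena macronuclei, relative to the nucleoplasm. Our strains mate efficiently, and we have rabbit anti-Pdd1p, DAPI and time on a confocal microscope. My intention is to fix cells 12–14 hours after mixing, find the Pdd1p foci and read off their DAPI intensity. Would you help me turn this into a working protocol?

Make an anti-DNA antibody your main DNA stain, choosing a mouse antibody that binds double-stranded DNA regardless of sequence. These bodies label intensely that way while appearing faint in DAPI, so your current design would probably turn enrichment into apparent depletion. Nobody knows why, and any replacement dye must first be checked against the antibody.

Keep your timing, rabbit anti-Pdd1p and DAPI. Adjust permeabilization and antibody dilution until contrast stops changing. In single sections, let Pdd1p alone define the bodies, and fill any holes in the DAPI nuclear mask. For each DNA stain, use identical regions to obtain R = (body mean − background) / (nucleoplasm mean − background). Present both ratios, anticipating more than 1 for the antibody and less than 1 for DAPI.

DNase should erase the antibody signal, RNase should spare it, and omitting the anti-DNA antibody should leave its channel dark. For support, hybridize a fluorescent probe to an eliminated repeat, then stain Pdd1p to check overlap. The underlying evidence is qualitative, so treat your ratios as relative staining only.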